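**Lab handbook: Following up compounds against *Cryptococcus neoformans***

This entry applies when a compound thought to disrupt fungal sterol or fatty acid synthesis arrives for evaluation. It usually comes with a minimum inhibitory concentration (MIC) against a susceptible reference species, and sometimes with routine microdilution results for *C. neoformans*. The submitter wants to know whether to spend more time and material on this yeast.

Always test in both air and 5% CO2 before rejecting the species. Air contains about 0.04% CO2, far below tissue levels, and can make an active compound look useless even when every control passes.

1. **Prepare two identical plates in RPMI 1640 with 165 mM MOPS at pH 7.** The buffer limits acidification by CO2. Leave out serum and Tween 80, because their fatty acids can mask inhibition.
2. **Dilute the compound twofold.** Cover 0.125–64 µg/mL where solubility allows. Include drug-free wells and a fluconazole series, since CO2 is known to increase triazole susceptibility.
3. **Inoculate from a single suspension.** Use a final 1,000 cells/mL in 200 µL per well, so both plates start alike. Cover them with gas-permeable membranes so that the atmosphere reaches the cells.
4. **Incubate one plate in air and one in 5% CO2.** This step matters most, because CO2 remodels the cryptococcal membrane. Keep both at 35°C for 72 hours. A CO2 incubator left at 37°C would confound the comparison.
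5. **Check growth and pH, then read complete visual inhibition.** Use controls from the same atmosphere, because CO2 alone slows some isolates.
6. **Calculate each isolate's shift as air MIC ÷ CO2 MIC.** Accept reproducible values of at least four, since twofold differences are ordinary variation. An off-scale air MIC yields a lower bound.
7. **For suspected desaturation inhibitors, add an oleic acid checkerboard in CO2.** Rescue implicates the pathway, but it neither identifies the target nor disqualifies the compound.
8. **Report both MICs and their conditions.** Recommend follow-up when CO2 potency approaches that against the reference species. Deprioritize when both results are negative, and leave air-only cases open.

Evidence beyond triazoles is slim, so measure every compound. Do not infer efficacy in infection or similar behavior in other species. Clinical reports still require standard conditions.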